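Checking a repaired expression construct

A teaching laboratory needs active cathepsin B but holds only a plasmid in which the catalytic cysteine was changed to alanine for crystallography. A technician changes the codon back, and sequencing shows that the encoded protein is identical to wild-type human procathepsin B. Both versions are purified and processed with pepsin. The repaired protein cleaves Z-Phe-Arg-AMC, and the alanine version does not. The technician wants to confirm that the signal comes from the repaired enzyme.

Most people would first check that 10 µM E-64 abolishes the activity, and here that is the right test.

The requirement can mislead when cysteine is restored to a naturally inactive paralog. Such a protein carries other substitutions, so it may regain catalysis while responding poorly to inhibitors. This construct, however, encodes wild-type human cathepsin B. It has no other substitutions and should be fully sensitive.

Preincubate the processed enzyme for fifteen minutes with 10 µM E-64 or vehicle in citrate-phosphate buffer at pH 5.5 containing 2 mM DTT. Add Z-Phe-Arg-AMC to 25 µM and record initial slopes. Run the alanine version, a pepsin-only mock, and a substrate blank on the same plate. Subtract the blank from each slope, then divide the inhibited slope by the vehicle slope.

Near-complete inhibition, with the alanine version and mock at background, confirms the repair. If substantial activity remains, take the failure seriously. Repeat with fresh E-64, and if the signal persists, look for a contaminating protease before giving the preparation to students.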